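Divide a rat's wait after eating by the size of its meal, and you might decide that snacks are unusually satisfying. But that ratio sets baseline waiting and leftover gut contents to zero, so both get credited to the snack.

Similarly, a polymerase slowly extending a mismatch can give a tidy saturation curve whose midpoint understates its affinity for nucleotide. Possibly a second nucleotide speeds the reaction, and the one-site equation accommodates it by shifting the midpoint. Both estimates inherit whatever the formula leaves out.

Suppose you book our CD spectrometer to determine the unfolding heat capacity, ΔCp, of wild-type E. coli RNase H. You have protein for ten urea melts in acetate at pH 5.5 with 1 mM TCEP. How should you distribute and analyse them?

Your formula also carries an assumption: two states at every temperature. Wherever that fails, the adjustable quantities compensate, and here ΔCp, the stability curve's curvature, takes the error as the satiety score did. In this protein, apparent ΔG levels off below 15°C instead of falling, so cold melts bias ΔCp low.

The plateau depends on one cysteine and persists in TCEP, making the well-behaved cysteine-free variant a poor guide. Unlike leftover food, it has no established mechanism to model, so we advise staying above it. Run duplicates at 15, 25, 35, 42 and 50°C, provided baselines and solubility hold, and inspect the residuals. Three temperatures would fit the three parameters perfectly and conceal any trouble.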